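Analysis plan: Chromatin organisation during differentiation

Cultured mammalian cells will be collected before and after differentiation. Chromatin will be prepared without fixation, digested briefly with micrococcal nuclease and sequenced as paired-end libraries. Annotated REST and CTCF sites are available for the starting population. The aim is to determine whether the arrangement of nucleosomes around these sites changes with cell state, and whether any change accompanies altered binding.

Profile flanking nucleosomes with 162–188 bp fragments, omit the canonical 138–161 bp class, and analyse central 122–137 bp fragments separately. Bound complexes may protect nearly as much DNA as a nucleosome, so a conventional window could merge the two. Because reports from different laboratories disagree, we will verify these limits on length-versus-position plots in the most strongly bound state, then fix them across comparably digested samples. Claims about particle identity or factor loss will await factor ChIP in each state and H3 ChIP at two digestion strengths, since CTCF sites may harbour fragile nucleosomes.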